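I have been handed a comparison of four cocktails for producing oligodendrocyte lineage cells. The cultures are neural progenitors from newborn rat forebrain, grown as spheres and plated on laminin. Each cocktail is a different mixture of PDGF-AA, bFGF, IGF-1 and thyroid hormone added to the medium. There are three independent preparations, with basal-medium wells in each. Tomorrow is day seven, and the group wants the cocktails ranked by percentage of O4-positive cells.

Before I start, I should ask whether O4 could be switched on here without the cells actually entering the lineage. That happens when Sox10 is forced into adipose stromal cells. They proliferate and display O4 while remaining flat and unconverted, and they carry several myelin markers from the outset. In that setting I would wait at least three to four weeks and count branched, small-bodied cells expressing myelin-associated glycoprotein (MAG).

My cells are forebrain progenitors receiving soluble factors. Nothing is forcing Sox10 expression, and making oligodendrocytes is part of their normal development. O4 has its ordinary meaning, marking late precursors and their more mature descendants. A week is a reasonable time to look, and requiring MAG would discard immature cells that the group wants counted. I will do the assay as requested.

1. I will fix all conditions tomorrow in 4% paraformaldehyde for ten minutes, washing gently to preserve the processes.
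2. I will block and stain for O4 without detergent, because the antigen is a membrane lipid. An anti-IgM secondary and a nuclear dye will follow.
3. I will set background from wells lacking primary antibody. Basal-medium wells will tell me how much differentiation occurs spontaneously, so I expect some real positives there.
4. I will code the plates and image the same preset positions in every well at a single exposure.
5. I will calculate 100 × O4-positive cells / intact nuclei, then average replicate wells within each preparation.
6. I will compare each cocktail with its own basal control and rank the means, showing all three preparations so that the spread is visible.

I will also report O4-positive cells per unit area, since these growth factors affect survival and division. If the leading cocktail is consistent across preparations, I will recommend it on the O4 result.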